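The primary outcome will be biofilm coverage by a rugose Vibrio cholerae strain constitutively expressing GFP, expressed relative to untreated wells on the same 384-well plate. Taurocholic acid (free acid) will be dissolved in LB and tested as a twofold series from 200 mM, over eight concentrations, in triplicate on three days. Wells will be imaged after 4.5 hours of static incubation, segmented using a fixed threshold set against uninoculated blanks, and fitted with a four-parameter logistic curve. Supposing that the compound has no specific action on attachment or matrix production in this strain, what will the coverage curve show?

Diluting a compound straight into broth works well for neutral substances or salts at low concentration, because it leaves the medium essentially unchanged. Bile salt work generally relies on sodium taurocholate for this reason. The free acid is a strong sulfonic acid that releases about one proton per molecule, and LB has only the weak buffering of its peptides and amino acids.

The series runs from 200 mM down to about 1.6 mM. As rough estimates, the pH would be 3 or below at 100 to 200 mM, around 3.5 to 4.5 at 25 to 50 mM, and around 5 to 6 at 12.5 mM, approaching normal in the lowest wells. Vibrio cholerae is acid-sensitive, growing poorly below about pH 6 and dying at substantially lower values. Coverage could therefore fall simply because there are fewer cells, and this effect should be large enough to empty the upper wells. Detergent and osmotic stress may contribute, but the organism is fairly bile-tolerant, so acidity is likely to dominate.

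The readout adds to the problem. Common GFP variants lose fluorescence around pH 6 and below, so attached cells that can no longer maintain their internal pH may drop beneath the fixed threshold. Neither untreated wells nor uninoculated blanks correct for this.

The curve will most likely show convincing, steep inhibition despite the absence of any specific action. Coverage should be near control levels at the lowest doses and near zero in the top three or four, with an apparent IC50 of very roughly 5 to 20 mM that mainly reflects titration of the broth. Use sodium taurocholate, or neutralise the stock, and check the pH at every concentration in buffered medium. Include sodium-matched controls and measure growth or viable counts alongside coverage. LB acidified with HCl to the original pH values should reproduce most of the false inhibition.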